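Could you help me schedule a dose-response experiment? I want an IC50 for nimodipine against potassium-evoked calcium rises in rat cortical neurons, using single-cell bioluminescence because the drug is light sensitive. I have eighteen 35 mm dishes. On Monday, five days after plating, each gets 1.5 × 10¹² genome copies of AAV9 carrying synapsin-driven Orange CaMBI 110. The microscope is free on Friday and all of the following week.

Book Friday, day 4 after transduction, and transduce a younger culture later to give yourself a second day 4 as backup. Overexpressed Orange CaMBI 110 collects into puncta, which can be widespread by day 5. Those neurons still fluoresce, but give little bioluminescence and ignore depolarization. Next week, sensor failure could pass for channel block and distort your IC50.

The evidence for that timing is thin, so count punctate cells at high magnification daily from Thursday. Start when fluorescence is diffuse and a spare dish with 100 µM furimazine brightens in 30 mM potassium. If light is scarce, wait a day only if the cells look faint and even. If they are speckled, image a fresh culture sooner or try less virus.

Remove punctate cells before viewing traces, and report the fraction removed at each concentration. Fit each remaining cell's unstimulated frames to an exponential decay with a plateau, divide its background-subtracted signal by that curve, and subtract one. Average the peaks by dish, normalize to same-day vehicle dishes, and fit your inhibition curve.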